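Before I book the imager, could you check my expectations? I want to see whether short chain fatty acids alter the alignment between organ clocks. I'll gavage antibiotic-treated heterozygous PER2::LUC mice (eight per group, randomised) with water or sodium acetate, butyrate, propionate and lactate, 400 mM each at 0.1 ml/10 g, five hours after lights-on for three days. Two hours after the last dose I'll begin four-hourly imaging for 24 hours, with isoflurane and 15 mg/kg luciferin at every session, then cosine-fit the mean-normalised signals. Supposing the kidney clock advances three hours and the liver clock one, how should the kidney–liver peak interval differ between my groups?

In these mice, luciferase is fused to PER2 at the gene's own locus, so the light you collect after each luciferin injection follows the amount of a core clock protein in that organ. Dividing by the mean removes differences in overall brightness without moving the peak, and the cosine fit uses the whole series, so it can place a peak between your four-hourly sessions. You end up with a kidney peak time and a liver peak time for each mouse.

I did wonder whether a single reporter could shift without the underlying clock doing so. To give you a false change in the interval, though, the lag between clock and light would have to change with treatment, and by hours more in one organ than in the other. Any fixed lag, even one peculiar to kidney or liver, cancels when you compare groups. The fusion protein is a working part of the oscillator, its light is read within minutes of giving substrate, and both groups have the same genotype, anaesthetic and luciferin dose. I'm comfortable taking its peak as your phase marker.

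So the interval should differ between groups by three hours minus one, which is two hours, with the kidney moving earlier relative to the liver. If you define the interval as liver peak time minus kidney peak time, it will be two hours greater in treated mice. Whether that looks like a wider or narrower gap depends on the order in your controls. If the kidney normally leads by an hour, it will lead by three. If it normally trails by two hours, the peaks will coincide.

Calculate that signed interval within each mouse, then compare the eight treated values with the eight controls. Go ahead and book the imager.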